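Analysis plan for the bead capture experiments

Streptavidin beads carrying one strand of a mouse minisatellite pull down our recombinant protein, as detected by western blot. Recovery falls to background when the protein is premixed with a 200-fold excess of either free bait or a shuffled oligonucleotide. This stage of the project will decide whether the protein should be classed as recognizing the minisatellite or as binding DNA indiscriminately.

Classification will wait for a direct comparison of affinities. At 200-fold excess, a poor ligand can occupy most of the protein, so empty beads are possible even for a selective binder. The bait also represents just one strand, and its partner could be much the better target.

The main comparison will therefore cover the bait strand, its complement, the duplex, and shuffled versions with the same length and base content. A series of constant length will establish how many repeats give maximal binding.

Each biotinylated DNA will be loaded onto a surface plasmon resonance chip at about 60 response units. After a blank, protein will be injected in doubling steps from 50 to 800 nM, extended as needed to span each dissociation constant (Kd). Equilibrium signals will be fitted against protein concentration P using R = Rmax × P/(Kd + P). The purification tag alone will serve as a negative control.

We will report apparent Kd ratios, with lower bounds on Kd where binding is too weak to fit. The protein will be called nonspecific only if affinities are comparable, and only for these sequences.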